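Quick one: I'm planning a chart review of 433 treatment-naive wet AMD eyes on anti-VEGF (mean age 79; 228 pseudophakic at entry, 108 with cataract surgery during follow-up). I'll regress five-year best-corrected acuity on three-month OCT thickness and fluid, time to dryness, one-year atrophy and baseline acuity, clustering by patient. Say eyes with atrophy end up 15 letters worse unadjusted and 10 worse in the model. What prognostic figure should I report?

My first thought is whether cataract surgery could distort the atrophy gap. Of 205 initially phakic eyes, 108 had surgery, a quarter of the cohort, leaving only 97 with their own lens at five years. Surgery in wet AMD might gain roughly 5 to 10 letters, so even a 20-percentage-point difference in surgery rates between eyes with and without atrophy would shift the gap by only 1 to 2 letters, against your 10. Surgery mostly removes lens-related noise, and I see little reason to expect it to cause appreciable atrophy.

Next I wonder whether the acuity scale runs out. If eyes start at roughly 55 to 60 letters and the atrophic ones finish around 35 to 45, most remain well above the floor. Keeping counting-fingers eyes in with a stated conversion should leave little compression.

I'd also check who reaches five years, since at 79 perhaps a quarter of patients will die within that time and others will stop attending. Losing the worst atrophic eyes would probably narrow the gap somewhat, so it is an unlikely explanation for it.

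I'd report the adjusted figure: among eyes followed for five years, atrophy at one year predicts acuity about 10 letters (two lines) worse, given the same baseline acuity and early anatomical response. Give its patient-clustered 95% confidence interval, and show the 15 letters alongside as the unadjusted difference, part of which is already captured by the other predictors.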